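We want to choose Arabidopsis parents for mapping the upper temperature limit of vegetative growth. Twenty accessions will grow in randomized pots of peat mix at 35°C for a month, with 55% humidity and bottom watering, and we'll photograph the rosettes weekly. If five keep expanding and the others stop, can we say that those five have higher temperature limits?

Consider what else your selection imposes. Heating air without raising its relative humidity makes it more drying, and when two stresses arrive together, a screen rewards resistance to whichever bites first.

Your air will have a vapor pressure deficit of about 2.5 kPa, over twice that of an ordinary cool growth room. The accessions that stop will probably be short of water in their leaves, even with wet peat below. Your five might simply conserve or transport water better. You would then underrate the other fifteen, and could spend generations mapping the wrong trait.

Failure in such air doesn't establish a genotype's heat limit. Keep humidity at 80% or higher whenever potted Arabidopsis spends weeks above about 32°C, since humid conditions allow vegetative growth up to roughly 36°C. The 80% figure is a practical starting point that hasn't been finely tested. Check it among the rosettes with a logger, add a humidifier if necessary, and confirm that they remain at 35°C. Before choosing parents, grow the candidates at both 55% and at least 80% at that temperature, and base your crosses on differences that persist in humid air.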